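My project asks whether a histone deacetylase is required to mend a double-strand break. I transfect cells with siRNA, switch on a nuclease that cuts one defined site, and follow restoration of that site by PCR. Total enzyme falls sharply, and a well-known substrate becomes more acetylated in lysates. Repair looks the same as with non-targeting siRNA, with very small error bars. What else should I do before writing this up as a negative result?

You need to see whether the enzyme still reaches the break and works there. Your lysates show that the cell as a whole is short of it, but a single site can be served by a small remainder. Recruitment may simply be weaker or slower. Small error bars cannot exclude this, because every replicate may retain enough enzyme.

Start by finding when recruitment occurs in cells transfected with non-targeting siRNA. Timing borrowed from untransfected cells may mislead, although the evidence that transfection itself shifts it is thin. Then harvest both groups before induction, when induction ends, and across repair, for instance 4, 16 and 24 hours later. Split each harvest for chromatin, western and repair PCR, and verify comparable cutting.

Perform chromatin immunoprecipitation for the enzyme and the histone mark it removes, alongside IgG and total histone. Use the same antibodies for both groups. Place one amplicon beside the cut, since an amplicon spanning it misses broken molecules, and another far away.

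Put every signal in percent input. For each time, calculate:

Residual occupancy = (knockdown signal − its IgG) / (control signal − its IgG).

Skip the ratio when the control is close to background. Normalize the background-corrected mark to total histone, and use uncut cells to distinguish recruitment from resting occupancy.

The whole time course determines what you can write. If occupancy remains near background and acetylation remains elevated while repair proceeds normally, you can call the enzyme dispensable at this site. If it accumulates late and acetylation drops, it is probably still active there. Whenever it still arrives, write that repair was unchanged at the depletion achieved and that the requirement remains open. Follow up with a knockout, degron or catalytic inhibitor, repeating the local checks. Even if the siRNA disrupts some other event at the break, repair might need less enzyme than that event does.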